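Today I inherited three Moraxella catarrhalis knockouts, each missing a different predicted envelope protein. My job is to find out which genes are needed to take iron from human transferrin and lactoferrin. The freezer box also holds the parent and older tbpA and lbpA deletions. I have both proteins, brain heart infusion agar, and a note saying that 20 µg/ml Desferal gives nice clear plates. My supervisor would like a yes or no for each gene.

What I need first is a plate on which losing the receptor actually stops growth. The note doesn't establish that. At a dose that barely removes the lawn, cells without TbpA can still grow well on transferrin, so I could dismiss a gene that the receptor depends on. Escaping iron is the likely explanation, although that is an inference.

I'll begin with the parent and both receptor deletions at 10, 20, 30, 40 and 50 µg/ml Desferal. I won't starve them of iron beforehand, since that is unnecessary and weakens growth. Each plate gets 100 µl of log-phase culture diluted to OD600 0.05. Then I'll put 5 µl of each iron-loaded protein, at 50 mg/ml, straight onto the agar, with buffer and non-host transferrin alongside.

A dose qualifies only if the parent grows strongly and the relevant deletion fails. Lactoferrin grips iron more tightly, so it gets its own window. I expect roughly 30–50 µg/ml for transferrin and 20–50 for lactoferrin, but those guides rest on visual scoring in one background and medium. My own titration decides, and I'll redo it if I change strain, medium or protein dose, or move to broth.

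Next I'll test all three knockouts on both proteins at the bottom and top of each window, with the receptor deletions in every run. If a deletion grows on its protein, I'll repeat with more chelator. Any later isolate comparisons belong comfortably above the bottom. For numbers, I'll resuspend each patch in 1 ml of buffered saline and read OD600, using five or six replicates.

A plain yes or no may not fit. Strong chelation can stop a strain lacking CopB even though its receptor genes are intact. If a knockout keeps some growth where the receptor deletion has none, or struggles on both proteins, I'll suspect a supporting role and follow up with double mutants and complementation.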